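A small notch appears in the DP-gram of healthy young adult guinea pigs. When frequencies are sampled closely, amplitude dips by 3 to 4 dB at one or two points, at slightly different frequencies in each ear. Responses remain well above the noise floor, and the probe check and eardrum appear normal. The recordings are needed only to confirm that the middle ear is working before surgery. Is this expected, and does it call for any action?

Yes, this is expected, and it needs no action. A narrow dip of 3 to 4 dB that falls at different frequencies in each ear is typical of DPOAE fine structure. The emission has two components, one from where the primary tones overlap and one reflected from the distortion product's own place in the cochlea, and they partly cancel at certain frequencies. Close sampling simply makes this visible.

A middle ear problem would usually lower responses across a broad range of frequencies, often by 10 dB or more, because it attenuates both the tones going in and the emission coming out. With strong responses, a good probe check and a normal eardrum, these ears pass.

For this screen, two to four points per octave are enough. Use a consistent pass rule, such as amplitudes within your lab's usual range and at least 6 dB above the noise floor at most frequencies. Save the recording as the preoperative baseline, and if you retest afterward, compare averages across neighboring frequencies so that a shifted notch isn't mistaken for damage. You can go ahead with the surgery.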